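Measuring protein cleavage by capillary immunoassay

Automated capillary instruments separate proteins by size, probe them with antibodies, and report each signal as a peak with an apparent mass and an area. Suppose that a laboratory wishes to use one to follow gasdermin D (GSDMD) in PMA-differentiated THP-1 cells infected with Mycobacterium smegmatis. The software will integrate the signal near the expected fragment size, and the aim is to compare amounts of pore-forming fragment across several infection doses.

A size window can contain more than one product of the same protein. On conventional immunoblots, THP-1 cells infected with M. smegmatis, M. kansasii or M. tuberculosis give two GSDMD bands at 30–32 kDa. Two different antibodies recognize both, yet only the upper co-migrates with the canonical pore-forming fragment. A capillary may merge or order these species differently, so the following procedure is a starting point that includes a check by gel.

1. Prepare a reference. Expose differentiated THP-1 cells to 100 ng/mL LPS for 4 hours, followed by 20 µM nigericin for 30 minutes. This lysate defines where the canonical fragment runs.

2. Separate the reference, representative infected lysates and matched uninfected lysates on a single 12% Bis-Tris gel, and blot for GSDMD. Note which band aligns with the reference and whether another lies beside it.

3. Analyze the same lysates together on the instrument, and include the reference in every later run. Assign peaks by alignment with it, without assuming that the heavier peak is the right one.

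4. Compare the two formats. If the gel shows two bands where the capillary shows one peak, that peak cannot be taken as the canonical fragment alone, and quantification should stay on the gel. If both show one well-resolved, matching signal, ordinary integration is sufficient.

5. Where two peaks resolve in agreement with the gel, integrate each individually and normalize for loading. Name only the matching peak as the canonical fragment, and list the other as unassigned.

6. Repeat the dose comparison with both signals included. The origin and activity of the second species are unproven, so summing could overstate canonical cleavage, while exclusion could understate it.

The final report should give the reference-matched signal as the canonical fragment, show the unassigned signal next to it, and say whether including the latter changes the dose response.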